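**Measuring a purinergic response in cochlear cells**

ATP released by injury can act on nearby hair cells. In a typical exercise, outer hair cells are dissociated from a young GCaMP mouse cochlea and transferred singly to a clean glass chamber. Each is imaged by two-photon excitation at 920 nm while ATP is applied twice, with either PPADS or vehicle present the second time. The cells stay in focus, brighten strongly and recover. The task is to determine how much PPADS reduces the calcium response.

First consider what lies in the imaging path. In excised cochlear epithelium, damage can cause brightening even when no indicator is present. This lasts about a minute and is reduced by PPADS, so such preparations need matched indicator-negative controls. The effect is provisionally attributed to supporting cells shrinking and altering the optics of the tissue. A single hair cell on glass has no surrounding epithelium to produce it, and the standard analysis applies.

1. Outline each cell and extract its mean intensity in every frame. Use recordings in which laser power and detector gain were the same for both applications and the detector was not saturated.

2. Subtract the intensity of a cell-free area, frame by frame, to obtain F.

3. Average F over the 30 seconds before each application to obtain F₀, and record the standard deviation over that interval. Confirm that the cell had returned to rest before the second application.

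4. Calculate ΔF = F − F₀ and then ΔF/F₀, which allows for differences in expression between cells.

5. Accept a first response if it rises more than three standard deviations above baseline and subsequently declines. Keep the second measurement from every accepted cell, however small, since discarding weak responses would conceal inhibition.

6. For each cell, divide the second peak ΔF/F₀ by the first to give a ratio, R. This pairing prevents variation between cells from hiding the drug effect.

7. Calculate the fractional reduction as 1 − (mean R with PPADS)/(mean R with vehicle). The vehicle pairs account for desensitisation and rundown. Obtain this value for each animal, and summarise across animals.

Report the result as inhibition of the ATP-evoked calcium signal. Because GCaMP responds nonlinearly, state the percentage in terms of ΔF/F₀, which need not equal the percentage change in calcium concentration.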